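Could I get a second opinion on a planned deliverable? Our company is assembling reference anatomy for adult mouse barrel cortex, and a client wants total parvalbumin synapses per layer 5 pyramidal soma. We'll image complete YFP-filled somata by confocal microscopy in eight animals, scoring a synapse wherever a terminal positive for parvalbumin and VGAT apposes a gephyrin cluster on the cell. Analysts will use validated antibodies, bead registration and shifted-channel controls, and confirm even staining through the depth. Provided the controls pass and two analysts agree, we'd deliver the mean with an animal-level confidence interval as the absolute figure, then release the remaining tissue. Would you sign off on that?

The controls address several real problems. Beads correct channel misalignment, shifted channels estimate chance overlap, and even staining argues against poor penetration. Eight animals can give a useful interval. None of these, however, establishes that one scored apposition equals one synapse.

Gephyrin is a filter as well as a marker. Small clusters can fall below threshold, and aldehyde fixation can mask its epitopes uniformly, so a depth check would pass despite missing synapses. Confocal resolution adds further errors, especially along the optical axis at the top and bottom of a soma. Neighbouring contacts can merge, one bouton can form several junctions, and a terminal contacting an adjacent process can appear to contact the cell. These errors need not cancel. Two analysts would share them, and more animals would merely narrow the interval around a biased mean.

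YFP also does more than outline the cell, because it determines which cells get counted. If it comes from a sparse Thy1 line such as H, the sample will favour large, thick-tufted neurons, whose size and inhibitory input need not represent all layer 5 pyramidal cells. The labelling method is unstated, so this risk is conditional, but it can be handled by naming the population. The counting error needs an independent measurement, and releasing the tissue would remove the easiest route to one.

The figure should not be signed off as an absolute total. Systematic error is likely to matter, with undercounting the more probable direction, although its size cannot be inferred here. The defensible deliverable is the number of parvalbumin, VGAT and gephyrin appositions per YFP-labelled soma, with its interval. Retain suitably fixed tissue until a few somata have been calibrated by correlated volume electron microscopy, and only then quote total synapses for that population.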